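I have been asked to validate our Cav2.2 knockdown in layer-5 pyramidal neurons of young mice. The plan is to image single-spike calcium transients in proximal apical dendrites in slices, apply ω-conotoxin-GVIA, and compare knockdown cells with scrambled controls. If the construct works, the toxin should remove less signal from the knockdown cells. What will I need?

My controls are the first difficulty. In these dendrites, N-type block withdraws BK channel activation, broadens the spike and pushes calcium up by about a quarter. Subtraction would give normal cells a negative N-type share.

That outcome isn't shared by every lab or preparation, so I need to see what our cells do. I'll image voltage at the calcium site and compare spike height and width before and after toxin or vehicle in both groups.

Whichever way calcium moves, I'll also apply 1 μM iberiotoxin locally to block BK, then add 1 μM conotoxin. The quantity I want is 1 − (calcium with both toxins/calcium with iberiotoxin alone). Controls should lose roughly a fifth, and a successful knockdown should lose less. If calcium still climbs, I must look for another cause.

That number describes entry during a spike that is already broad, so I can't present it as the normal N-type share. I'll compare the groups on their conotoxin-sensitive fraction under BK block, and confirm the knockdown with an expression assay.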